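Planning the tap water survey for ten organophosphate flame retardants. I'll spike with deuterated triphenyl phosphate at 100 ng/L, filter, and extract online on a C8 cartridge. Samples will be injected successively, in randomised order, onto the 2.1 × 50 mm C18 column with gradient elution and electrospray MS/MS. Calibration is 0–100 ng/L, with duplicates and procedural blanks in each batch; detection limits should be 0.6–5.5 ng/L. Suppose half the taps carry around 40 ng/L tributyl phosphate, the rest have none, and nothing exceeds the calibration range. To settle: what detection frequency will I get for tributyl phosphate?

Let's put 40 ng/L beside the detection limit. It is about 7 to 70 times higher, so we would need either a large loss to miss a positive tap or an added 0.6–5.5 ng/L to misclassify a clean one.

First we can consider carryover, since the cartridge, valve and column are reused and a clean sample may follow a positive one. With random ordering that happens to about half the clean samples, so serious carryover could push us towards 75%. But it would have to transfer about 1.5–14% of the previous sample. A working system with a gradient to high organic typically carries over a few tenths of a percent or less, roughly 0.1 ng/L here. Tributyl phosphate elutes readily from C8 and C18, and we have no very concentrated samples to leave a long tail. Even the top standard should leave only a few tenths of a ng/L.

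Next, what do the samples meet that the standards might not? Filters and containers can contribute organophosphates, and so can the instrument. Our procedural blanks share that path, however, so they reveal the background against which we judge detection. It would take tens of ng/L to obscure the positives, and nothing here suggests that much.

Finally, deuterated triphenyl phosphate will not track tributyl phosphate perfectly through filtration and electrospray, so those errors may not fully cancel. That could bias concentrations by perhaps tens of percent, but we would need to lose more than about 85% of the signal to miss a positive, which is unlikely in tap water.

We should therefore get a detection frequency of about 50%, with the positive taps near 40 ng/L and the rest below the detection limit. Placing one of the planned blanks after the top standard will confirm that carryover is negligible.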